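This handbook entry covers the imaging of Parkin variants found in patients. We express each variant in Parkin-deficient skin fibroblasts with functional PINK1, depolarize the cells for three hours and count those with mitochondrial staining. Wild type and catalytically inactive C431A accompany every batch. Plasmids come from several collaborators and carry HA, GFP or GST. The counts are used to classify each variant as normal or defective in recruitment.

1. Move variants into HA or monomeric GFP before classifying them. Self-associating tags, even dimeric GST, let dead Parkin accumulate on phospho-ubiquitin without ubiquitination feedback, so defective variants can look normal.
2. Compare wild type and C431A with both tag types, because evidence for rescue comes from one overexpressing cell line.
3. Add A320R to GST-C431A, since disrupting phospho-ubiquitin binding should abolish rescue.
4. Reserve clustering for finding partners. Oligomeric Ash-Parkin C431A traps E2s fused to tetrameric Azami-Green in visible foci, because multiple contacts stabilize otherwise transient binding.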